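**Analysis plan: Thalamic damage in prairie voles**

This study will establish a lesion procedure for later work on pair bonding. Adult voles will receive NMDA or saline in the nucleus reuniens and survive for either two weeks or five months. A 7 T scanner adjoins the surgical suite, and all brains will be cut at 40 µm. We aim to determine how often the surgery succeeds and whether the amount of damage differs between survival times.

**Primary outcome.** Lesion volume will be measured with NeuN. Low-magnification cresyl violet tracing finds only about half the damage because stained glia obscure its boundary. That fraction falls with longer survival, which could make a stable lesion appear to shrink.

We will trace neuron-free tissue, including gliosis, on every fourth section from a random start. Volume will equal summed area × 0.16 mm, with denser sampling if the Gundersen-Jensen coefficient of error exceeds 7%. Survival groups will be compared on these values.

**Surgical success.** Each vole will undergo T2-weighted imaging one hour after infusion, when hyperintensity at 7 T should be sharp and maximal after NMDA but negligible after saline. Summed bright area × slice spacing will provide a screening score, with low scores indicating probable failure. This score overstates damage roughly fivefold, by an inconsistent factor, and will not be converted into lesion size.

**Validation.** Findings in rats vary among laboratories and may not transfer to voles. The analyst must check initial NMDA and saline scans against histology before fixing a threshold.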